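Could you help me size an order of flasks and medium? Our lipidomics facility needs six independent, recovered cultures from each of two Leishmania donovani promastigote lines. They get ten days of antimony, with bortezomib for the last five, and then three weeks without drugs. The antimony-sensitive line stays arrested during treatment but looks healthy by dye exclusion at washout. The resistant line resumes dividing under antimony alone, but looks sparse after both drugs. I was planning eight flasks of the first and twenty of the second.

Your allocation may be the wrong way round. Dye exclusion shows that a membrane is intact, and arrested cells can pass that test yet never divide again. A sparse culture, meanwhile, needs only a few competent cells to refill. Base the order on the fraction of flasks that regrow.

1. Pilot independent cultures of both lines at your exact doses and schedule, with antimony-only controls. Giving the drugs together can change recovery without changing the stain.
2. Record absolute viable counts at washout, since percentages of each line's control hide differences in baseline survival.
3. Wash the cultures and look weekly for motile, multiplying cells. For each line, estimate p as the number regrown by day 21 divided by the number started, and attach a binomial interval.
4. Choose the smallest n for which P[Binomial(n, p) ≥ 6] reaches the confidence you need. In a spreadsheet, this is 1 − BINOM.DIST(5, n, p, TRUE). Starting just 6/p flasks succeeds little more than half the time.
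5. If you must order before piloting, provisionally assume 20–25% recovery for the arrested line and about 90% for the other. At p = 0.25, you need 35 flasks for 90% confidence or 40 for 95%. At p = 0.9, eight suffice.
6. Repeat the calculation with lower values. At p = 0.20, those 40 flasks give only about 84% confidence.
7. Confirm that controls regrow and that positive cultures survive passage. Keep the negatives for several more weeks, and report them as showing no regrowth by a stated day.

These provisional rates rest on thin evidence, so replace them with your own as soon as you can. They cannot be attributed to resistance alone, and they should not be carried over to other drugs or to intracellular amastigotes.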